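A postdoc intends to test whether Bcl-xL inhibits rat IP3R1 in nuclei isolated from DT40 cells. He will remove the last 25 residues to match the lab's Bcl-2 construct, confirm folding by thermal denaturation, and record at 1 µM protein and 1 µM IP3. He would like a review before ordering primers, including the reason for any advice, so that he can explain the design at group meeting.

He should order primers for all 233 residues and keep the deletion only as a comparator. At his dose, full-length Bcl-xL inhibits IP3R1 and the deletion has no detectable effect. Purified Bcl-2 still inhibits without its anchor, so copying that design would mislead him.

The reason is only partly understood. The missing tail causes the loss, and gross misfolding does not: the shortened protein is helical and more heat-stable, so it would pass his melt. How the tail helps at the channel is unknown. Concentrating the protein at the membrane is conceivable, but he should present that as a guess. In liposomes, several micromolar anchorless protein does restrain Bax, although nobody can promise the same rescue at IP3R1.

Before recording, he should confirm the tail by intact mass or isoelectric focusing, since bacterial clipping escapes ordinary gels, and verify inhibition of Bax-driven dye release. He should then compare equal doses beside vehicle, going higher with the deletion before calling it inactive. The main experiment should use verified full-length protein.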